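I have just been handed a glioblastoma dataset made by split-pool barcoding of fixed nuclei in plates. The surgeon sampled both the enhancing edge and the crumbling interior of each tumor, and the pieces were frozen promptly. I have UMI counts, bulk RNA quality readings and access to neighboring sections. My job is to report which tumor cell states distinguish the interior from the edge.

My default script drops anything over 5% mitochondrial counts. But those interiors were probably dying before surgery, and such tissue can give mitochondria-rich nuclear profiles with perfectly usable RNA. Barcoding in plates does not change the starting tissue. I could delete most interior tumor cells and then conclude that both regions look alike.

After ambient correction, doublet removal and count floors, I will compute 100 × mitochondrial UMIs / total UMIs and cut only above about 50%. I will also tabulate by region what 5%, 10% and 20% would have cost.

Next I will run SCTransform, regressing out that percentage, and subcluster any high-mitochondrial group that remains. Lineage markers, proliferation genes and inferred copy number should tell me what it contains. Good RNA readings argue against degradation, but cleaved caspase-3 staining next door would persuade me more, since it bypasses nuclear isolation.

Supported populations stay, while low-complexity clusters with no lineage go. The 50% figure has not been optimized for this platform, so I will run the regional comparison with and without the extra nuclei.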